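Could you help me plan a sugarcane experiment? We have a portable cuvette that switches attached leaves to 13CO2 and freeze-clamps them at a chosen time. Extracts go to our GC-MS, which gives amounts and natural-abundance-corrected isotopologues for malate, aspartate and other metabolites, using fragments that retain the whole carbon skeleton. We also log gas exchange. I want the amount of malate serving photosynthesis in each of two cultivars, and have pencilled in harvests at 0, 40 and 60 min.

The most important change is to add harvests within the first 20 s. By 40 min, label has probably reached non-photosynthetic malate, so the labelled percentage is only an upper bound. Aspartate lets you isolate the fast pool because it shares malate's precursor, oxaloacetate, and is almost entirely active.

1. Bring leaves to steady photosynthesis and switch gas without changing light or CO2 concentration. Clamp replicates at 0, 5, 10, 15 and 20 s. Add 1 and 2 min, and keep your late harvests.
2. Confirm that unlabelled aspartate (m0) declines in a single phase, typically to below 10–20% within two minutes. Substantial inactive aspartate would inflate your estimate.
3. For each cultivar, plot malate m0 (%) as y against aspartate m0 (%) as x, keeping every sample separate.
4. Fit y = a + bx to 0–20 s only. Inspect the residuals to confirm that this window is linear under your conditions.
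5. Take **100 − a** as the active percentage, and give its confidence interval.
6. With total malate T, the active amount is T × (100 − a)/100. For corrected curves, subtract T × a/100 from the m0 amount, leave m1–m4 alone and recalculate percentages.
7. Check that corrected m0 nears zero by about two minutes and that singly labelled malate (m1) peaks around 75–90%. Later negative m0 values are expected and should not be read as photosynthetic kinetics. Early agreement with aspartate is built in and validates nothing.
8. Sum the 0–5 s slopes of absolute malate and aspartate m1 amounts. The sum should at least equal net assimilation. This tests only the labelling.

The estimate will be low if active malate turns over more slowly than aspartate, and such pool sizes lack independent confirmation. Findings also differ among laboratories, so set each cultivar's result beside its plateau value to see whether the gap matters in your cane.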